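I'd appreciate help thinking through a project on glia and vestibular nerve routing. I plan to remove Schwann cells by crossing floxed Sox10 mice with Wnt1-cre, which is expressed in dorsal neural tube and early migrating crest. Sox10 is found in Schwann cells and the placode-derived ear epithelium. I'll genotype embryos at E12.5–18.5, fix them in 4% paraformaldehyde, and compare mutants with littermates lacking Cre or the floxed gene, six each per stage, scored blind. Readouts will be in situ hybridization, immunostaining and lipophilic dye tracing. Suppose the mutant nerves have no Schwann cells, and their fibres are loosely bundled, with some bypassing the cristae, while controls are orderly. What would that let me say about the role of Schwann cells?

Let's imagine that we blamed Schwann cells and were wrong, even though every littermate looked normal. Working backwards, the step those controls cannot see is where Cre deleted Sox10. If it also acted in the ear epithelium, the cristae might be defective targets, and fibres could miss them for that reason.

How much deletion would that take? We would need enough affected cells to compromise a crista's formation or its production of attractants and neurotrophins. The sensory epithelia and vestibular neurons come overwhelmingly from the placode, while Wnt1-cre acts in dorsal neural tube and crest. Any contribution to the cristae should be minor, and a few scattered mutant cells would hardly explain loose bundling along the nerve. We can confirm this with the planned staining, where Sox10 should persist in the epithelium and the cristae should have hair cells.

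We could also have gone wrong because other crest derivatives need Sox10, particularly melanocytes and the ganglion's satellite glia. Melanocytes mainly support inner ear fluid balance, so they are a poor explanation for embryonic routing errors. Satellite glia are more relevant, because they disappear along with Schwann cells and could influence neuronal position or survival. That limits how precisely we can locate the effect, but it still leaves us with a glial cause. Our staged series will help show whether misrouting precedes any neuronal loss.

So we could reasonably conclude that crest-derived Schwann cells, together with their related ganglionic glia, are needed for normal bundling and accurate routing of vestibular fibres to the cristae. They are not required for axon outgrowth itself, and any fibres that still reach the cristae show that some targeting survives without them. We would leave open whether the glia provide guidance cues directly or act by holding fibres and neurons in the right arrangement.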